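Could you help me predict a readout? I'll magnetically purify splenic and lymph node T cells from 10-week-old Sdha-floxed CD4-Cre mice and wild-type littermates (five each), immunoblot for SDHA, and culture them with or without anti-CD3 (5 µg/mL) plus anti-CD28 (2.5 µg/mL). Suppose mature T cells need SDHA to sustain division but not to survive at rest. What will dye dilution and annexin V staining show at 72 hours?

Dye dilution reports how often a cell has divided, while annexin V reports whether it is dying, so the two readouts separate the requirements in the supposition. CD4-Cre acts at the double-positive thymocyte stage, so both CD4 and CD8 cells should lack SDHA, leaving only a faint band from contaminating cells or cells that escaped deletion.

That timing raises the possibility that abnormal development, instead of a need for SDHA in mature cells, causes the phenotype. However, deletion follows the main proliferative expansion in the thymus, existing protein takes time to decay, and subsequent maturation involves little division. To change the prediction, the exported cells would have to be grossly abnormal or unable to respond to receptor stimulation. That is unlikely for a defect that spares resting survival. Modest shifts in numbers or subsets are possible and can be seen with CD4, CD8, CD44 and CD62L staining, but would not reverse the result.

A second consideration is that resting mouse T cells die appreciably over 72 hours without IL-7. This raises the annexin V baseline in both genotypes, but should leave enough live cells for comparison.

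At 72 hours, unstimulated cells of both genotypes should therefore show a single undiluted dye peak and similar annexin V positivity. Stimulated wild-type cells should show a ladder of roughly three to five divisions, whereas knockout cells should remain mostly undivided or stall after one or two. Annexin V will probably be higher in stimulated knockout cultures than in stimulated wild-type cultures, because activated cells that cannot meet their metabolic demands often die and are not outnumbered by healthy progeny. The size of that increase is not fixed by the supposition, and it is compatible with normal survival at rest. Division is best read within the live, annexin V-negative gate.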